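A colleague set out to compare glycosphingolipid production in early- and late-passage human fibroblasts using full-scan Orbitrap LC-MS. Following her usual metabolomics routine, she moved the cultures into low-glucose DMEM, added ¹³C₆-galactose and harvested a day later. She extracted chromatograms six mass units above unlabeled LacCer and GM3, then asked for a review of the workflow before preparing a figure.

The change that matters most is in the culture dish. Low glucose is meant to favor the tracer, but fibroblasts reportedly incorporate much less galactose label into these lipids when glucose is either reduced or omitted. High resolving power cannot recover product that was never made. She should repeat the labeling in regular 25 mM glucose medium with 2.5 mM tracer, using unstarved cells and several matched harvests between 7 and 38 hours.

The size of the penalty is not established, and the evidence is limited. Extra wells at 0, 5 and 25 mM glucose, given equal tracer for 24 hours, would let her check both the fraction labeled and the amount per milligram of protein.

Her existing scans can already address the second problem. Epimerization carries label into the glucose unit as well, so her M+6 windows may capture under a third of the labeled molecules. She should also extract singly charged ions at +12.04, sum both forms and confirm that M+12 predominates in the repeat. The figure should describe the result as relative incorporation.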